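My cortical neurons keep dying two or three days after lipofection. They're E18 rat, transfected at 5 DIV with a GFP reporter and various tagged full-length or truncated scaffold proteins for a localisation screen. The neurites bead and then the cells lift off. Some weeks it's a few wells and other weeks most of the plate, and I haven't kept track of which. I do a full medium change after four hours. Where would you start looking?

I'd start with the full medium change. Young cortical neurons depend on conditioned medium and tolerate even brief drying badly, and fresh Neurobasal can itself be excitotoxic as they mature. Save half the medium before transfection, keep it warm and equilibrated, and return it afterwards, topping up with no more than an equal volume of fresh. Handle only a few wells at a time.

Lipid toxicity comes next. For a 24-well plate, try 0.5 µg of endotoxin-free DNA with 0.5 to 1 µl of Lipofectamine 2000 for one to two hours, without antibiotics. Sparse cultures suffer most, so plate around 100,000 cells per well.

Some constructs may also be toxic, but lipofection reaches only a few percent of neurons, so whole wells lifting points to handling or culture conditions. If only green cells die, cut the scaffold DNA fourfold, make up the difference with empty vector, and fix at 24 hours, which is often enough for localisation anyway.

One plate should separate these. Compare untouched wells, medium change alone, GFP lipofection with fresh medium, GFP with conditioned medium, and a suspect construct with conditioned medium, all in triplicate. If untouched wells die too, check the coating and B27 lot. From now on, log construct, position and prep, because deaths around the edge suggest evaporation, which filling outer wells with water will reduce.

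If gentler lipofection still kills them, switch to calcium phosphate or nucleofect at plating.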